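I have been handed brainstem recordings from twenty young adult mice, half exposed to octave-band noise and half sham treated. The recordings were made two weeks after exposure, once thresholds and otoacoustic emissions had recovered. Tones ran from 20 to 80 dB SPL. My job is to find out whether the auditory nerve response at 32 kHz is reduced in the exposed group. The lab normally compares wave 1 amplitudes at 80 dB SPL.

Is there any reason to change the level? I would move to 60 dB SPL if I were predicting broad synapse loss from old age or a long-past exposure, because 80 predicts those counts less well. These animals are young and only two weeks past the noise, so any lesion should be focal, and softer tones bring no advantage there.

I will stay with 80. I will measure wave 1 at 32 kHz, take one value per mouse, and report the difference between exposed and sham groups with its confidence interval.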